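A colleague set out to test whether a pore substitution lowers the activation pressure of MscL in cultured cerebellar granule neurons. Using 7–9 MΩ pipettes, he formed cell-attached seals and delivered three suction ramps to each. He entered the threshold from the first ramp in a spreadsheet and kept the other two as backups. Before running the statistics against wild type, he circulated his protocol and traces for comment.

The weak point is that this protocol may stop before the informative responses begin. Initial ramps often evoke small, ragged bursts whose threshold hardly depends on the variant. With repetition, these partial responses tend to give way to full ones, which are bigger, smoother and end crisply on release. A substitution that roughly halves the full threshold could look inert in his spreadsheet.

He should record again, allowing about ten ramps to roughly 150 mmHg and continuing through any flickers. Ramp speed, recovery time and the cycle limit should be settled in a pilot. Someone unaware of variant and pressure should then label each waveform and exclude sweeps that do not recover to baseline.

Threshold is the pressure where evoked current begins. The main test should use one mean full threshold per cell. Partial thresholds, cycles to conversion and the share of unconverted patches belong in separate columns, since pooling would shrink the effect.

This pattern has not been widely tested. He should verify that full thresholds level off across cycles and resemble those after excision, and that reporter-only neurons show no comparable current.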